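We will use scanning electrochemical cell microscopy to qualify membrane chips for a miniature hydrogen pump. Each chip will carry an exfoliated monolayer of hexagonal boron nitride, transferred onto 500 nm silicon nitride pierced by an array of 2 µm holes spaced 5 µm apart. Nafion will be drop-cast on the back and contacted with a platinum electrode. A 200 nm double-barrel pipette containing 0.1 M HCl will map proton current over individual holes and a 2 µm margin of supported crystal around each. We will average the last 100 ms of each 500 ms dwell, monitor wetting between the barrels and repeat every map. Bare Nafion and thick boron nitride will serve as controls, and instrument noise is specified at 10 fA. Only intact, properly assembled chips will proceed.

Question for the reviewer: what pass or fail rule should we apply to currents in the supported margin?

Silicon nitride 500 nm thick blocks protons, so boron nitride lying flat on it should give no steady current. That makes it tempting to reject any chip with a signal in the margin. However, the pipette records where protons enter a conducting path, and that need not be directly above the Nafion.

A transferred monolayer usually has wrinkles, and some will run from a hole onto the support. The space beneath them can hold water or admit Nafion during casting. Protons could then cross intact crystal at a wrinkle, where strain may ease their passage, and travel along it to the hole. I would therefore expect some sound chips to show narrow lines of margin current connected to an aperture. A rule demanding silence everywhere risks discarding them.

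The other explanations can largely be separated with the proposed measurements. Charging should have decayed before the final 100 ms of the dwell, and random noise will not recur at the same pixels. Droplet spreading should register in the current between the barrels. A meniscus straddling the rim explains signal within roughly one pipette diameter, but not a micrometre away. A tear exposing Nafion should approach the bare Nafion current, while stray Nafion or a lifted flake should give broad conducting patches. Electrical leakage should be largely independent of position and may also appear on the thick control.

I am confident that margin current alone does not establish damage, though less sure how often conducting wrinkles will occur with this transfer process.

I recommend passing a chip when its flat margin is indistinguishable from the measured thick boron nitride background and any reproducible excess is confined to the rim or to narrow tracks leading to a hole, at currents far below bare Nafion. Fail it for broad conducting areas, reproducible spots with no connection to a hole, or currents approaching bare Nafion. Before accepting a chip with tracks, confirm by atomic force microscopy that they follow wrinkles.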